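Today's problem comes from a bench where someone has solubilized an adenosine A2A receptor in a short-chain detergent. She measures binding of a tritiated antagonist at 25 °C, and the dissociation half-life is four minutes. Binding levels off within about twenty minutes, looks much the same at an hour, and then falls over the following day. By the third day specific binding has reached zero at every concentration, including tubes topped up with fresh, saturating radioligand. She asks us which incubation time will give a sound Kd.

The standard answer is to wait five dissociation half-lives and put any later loss down to denaturation. Its weakness is that falling counts sometimes mean binding is still approaching equilibrium from above. You meet that with digitonin-solubilized M2 receptor from Sf9 cells. At 30 °C, its [³H]N-methylscopolamine binding crests at about twenty minutes, then settles at a nonzero level from nine to twenty-one hours. The sites seem to move slowly to lower affinity, although dissociation looks perfectly simple. There you need about fifteen hours, and three would overestimate binding.

So ask where our colleague's decline ends. It ends at zero, and saturating ligand brings nothing back. Sites that had merely settled at a lower affinity would leave a plateau and take up more ligand when offered it. Her receptor is being inactivated. The ordinary reading is right, and an overnight incubation would only cost her active protein.

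Here is what she should do. First, she multiplies four minutes by five to get twenty minutes, which brings simple binding to about 97 percent of equilibrium even at low concentrations. Thirty minutes gives her a margin and stays within the period when the signal is steady.

Second, she keeps the extract on ice and staggers the additions, so that every tube spends the same time at 25 °C.

Third, she covers roughly a tenth to ten times the expected Kd, with matching tubes containing excess unlabeled competitor. She uses little enough receptor that under a tenth of the label binds.

Fourth, she separates bound from free quickly in the cold, subtracts nonspecific counts, and fits B = Bmax[L]/(Kd + [L]).

Last, she reports the constants along with the radioligand, detergent, temperature, and incubation time. She can have her answer this afternoon.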